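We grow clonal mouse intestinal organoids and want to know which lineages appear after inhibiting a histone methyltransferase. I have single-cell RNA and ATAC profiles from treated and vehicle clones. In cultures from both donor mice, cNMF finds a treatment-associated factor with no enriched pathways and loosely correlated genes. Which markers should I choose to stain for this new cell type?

Hold off on staining, because cells activating different genes can share a factor without sharing an identity. Compute pairwise correlations among its highest-usage cells over its top 20 genes. Correlate each clone's median usage with its dispersion, the median distance to its PCA centroid. Repeat for factors refitted after shuffling each gene independently. Unusually low similarity and high dispersion correlation suggest a variability axis, provided both survive depth matching. Seek support from ATAC peak entropy, and compare mice by these properties, since the genes may differ. This interpretation is unestablished in organoids, so leave conflicting results unresolved.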